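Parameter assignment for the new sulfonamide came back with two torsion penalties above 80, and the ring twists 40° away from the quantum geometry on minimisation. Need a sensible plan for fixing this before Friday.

Refit those two torsions against quantum scans, which should take a day or two. I'm assuming these are CGenFF penalties.

1. Check protonation, atom types and charge penalties, then minimise from the quantum geometry in vacuum to confirm the twist.
2. Run relaxed scans of both torsions in 15° steps at MP2/6-31G(d) on a capped fragment, using diffuse functions if anionic. Watch for nitrogen inversion, which causes jumps.
3. Fit only the flagged terms with FFParam or ffTK, using few multiplicities and prioritising low-energy regions.
4. Aim for minima within about 10° and low-lying energies within 0.5 kcal/mol, then check a short solvated run.

If the scan shows that the twist costs under 0.5 kcal/mol, it matters little. If time runs short, use dispersion-corrected DFT for the scans.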